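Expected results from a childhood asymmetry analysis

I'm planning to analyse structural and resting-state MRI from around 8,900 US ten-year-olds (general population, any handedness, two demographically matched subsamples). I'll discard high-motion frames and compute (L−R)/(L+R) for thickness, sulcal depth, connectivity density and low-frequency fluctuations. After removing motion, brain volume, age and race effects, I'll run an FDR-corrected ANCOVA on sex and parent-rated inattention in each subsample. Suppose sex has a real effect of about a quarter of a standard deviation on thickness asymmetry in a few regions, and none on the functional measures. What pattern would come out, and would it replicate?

Let's start with about 4,450 children per subsample. The standard error of a sex difference is roughly 0.03 SD, so 0.25 SD gives z near 8. Now we ask what else our processing does.

Discarding frames leaves restless children with noisier functional data, but noise alone mostly widens their asymmetry scores without shifting the mean, and thickness is untouched. Taking the ratio is safe for thickness, but signed sulcal depth can put the denominator near zero, so there we should use |L|+|R|. Removing brain volume first also removes some sex signal, because boys' brains are larger. With a correlation of roughly 0.45, we lose about a fifth, leaving 0.20 SD and z around 6.5. Fitting everything in one model avoids that.

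Could pooling handedness create an effect? Non-right-handedness differs between sexes by only a few percentage points. Even a generous 0.3 SD handedness effect would contribute roughly 0.01 SD, and its link to inattention is similarly weak.

We should therefore see the same few thickness regions survive FDR in both subsamples, with matching directions and similar sizes, though cluster edges will vary. The functional maps should be essentially empty for sex, with any stray hits failing to replicate. Nothing we assumed predicts an inattention effect.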